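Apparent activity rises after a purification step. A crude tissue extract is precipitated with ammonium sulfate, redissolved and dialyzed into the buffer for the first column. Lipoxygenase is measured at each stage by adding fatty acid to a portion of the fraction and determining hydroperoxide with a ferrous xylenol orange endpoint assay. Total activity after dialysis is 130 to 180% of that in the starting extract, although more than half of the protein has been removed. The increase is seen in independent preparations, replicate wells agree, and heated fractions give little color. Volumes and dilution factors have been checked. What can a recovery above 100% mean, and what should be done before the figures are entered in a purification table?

A recovery above 100% usually means that activity was underestimated in the crude extract. There are three main explanations.

- The extract may hide the product. Peroxidases and other enzymes consume hydroperoxide, while reductants and chelators alter the FOX response. Add a known amount of fatty acid hydroperoxide to each fraction, both before incubation and at the stop. Poor recovery in both indicates interference with detection, while extra loss during incubation indicates consumption.
- Purification may remove an inhibitor, or proteins and lipids that sequester substrate. Assay crude and dialyzed fractions separately and mixed. A less than additive result, with good spike recovery, supports this. If desalting the crude extract restores activity, small molecules are responsible.
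- The endpoint may lie outside the linear range. Test three or four dilutions at several early times, and use conditions where product is proportional to both.

Start with the dilutions and spikes, with all fractions and standards in the same buffer. If the extraction and column buffers leave the reactions differing in composition or pH, run a standard curve for each, since that alone can change the color yield despite the reagent's excess acid. If interference persists, measure initial rates by oxygen electrode. True activation of a latent enzyme is worth considering only after these checks.

Enter the values from the validated assay. If recovery still exceeds 100%, report it as measured, with a footnote that the crude activity, and therefore yield and fold purification, are apparent values. Desalted extract can serve as the baseline if this is stated.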